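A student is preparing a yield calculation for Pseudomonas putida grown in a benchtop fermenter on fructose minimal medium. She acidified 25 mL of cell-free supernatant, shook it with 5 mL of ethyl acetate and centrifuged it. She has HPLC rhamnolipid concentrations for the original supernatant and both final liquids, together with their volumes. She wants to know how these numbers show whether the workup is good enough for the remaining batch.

Begin with where the product can go.

1. HPLC reports concentrations, but mass is what is conserved. Multiply each concentration by its volume to obtain the starting mass S, final aqueous mass A and organic mass O. Use measured volumes, since ethyl acetate partly dissolves in water.

2. If the two liquids were the only destinations, S = A + O would hold. Removal, (S − A)/S, would then equal recovery, O/S. Judging an extraction by the spent water silently assumes this.

3. Supernatant can also form an interphase between the liquids, probably from proteins and peptides. Call the product held there I. The balance becomes S = A + O + I.

4. Rearranging and dividing by S gives I/S = (S − A)/S − O/S. The trapped fraction is therefore removal minus recovery. This is an inference, since other losses and assay errors enter the same term.

5. As A approaches zero, removal approaches one, but recovery approaches 1 − I/S. The water can thus be almost empty while the solvent lacks half the product. Extracting that water again yields at most A, and weighing the extract misses I.

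6. Acid protonates rhamnolipid and favors its departure from water, but A is already small across a broad acidic range. Maximizing O therefore mainly means minimizing I. Because the interphase grows with either excessive or insufficient acid, the best pH is intermediate, about 3 in minimal medium.

7. The student should accordingly adjust another 25 mL to pH 3.0, correcting overshoot with NaOH before adding 5 mL of solvent. She should shake it for 30 minutes at room temperature and about 250 rpm, centrifuge, retain any interphase and calculate O/S.

8. The algebra cannot locate the optimum, and its position and width are poorly established. Before committing the batch, she should test pH 2, 3, 4 and 5 in triplicate and take the condition with the largest O/S and clearest boundary.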